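Does a preparation step ever do only what we ask of it?

Crystallographers use a kinase to put a phosphate on a peptide tethered to its binding protein. The kinase probably modifies the tether too, which can then occupy the binding groove backwards. In a blurry map, it passes for the intended peptide.

Biochemists make proteins in cell lysate before testing their degradation in frog egg extract. Enzymes in the lysate can add phosphates, hurrying the protein toward a protected state, so too little of it appears degradable.

Both procedures can turn out a form that nobody ordered.

**Exercise**

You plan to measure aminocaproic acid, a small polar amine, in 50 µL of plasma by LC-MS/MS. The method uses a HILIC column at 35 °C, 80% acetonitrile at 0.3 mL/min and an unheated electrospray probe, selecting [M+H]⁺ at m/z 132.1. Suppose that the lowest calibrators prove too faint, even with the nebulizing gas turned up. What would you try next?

**Solution**

The method trusts one energetic step to give one product. Such steps can make related forms at the expense of the expected one. Here the spray, like the kinase or lysate, may attach something extra, namely acetonitrile. A detector set to 132.1 would miss those ions, and you would wrongly blame poor ionization.

With the related drug tranexamic acid on an unheated probe, more nebulizing gas and faster flow shift nearly everything into [M+ACN+H]⁺, probably through incomplete desolvation. Total signal can rise as [M+H]⁺ vanishes. For aminocaproic acid this is only a suspicion, so take full scans of a standard through the column. Record both 132.1 and 173.1 at 1–3 L/min of gas and 0.1–0.3 mL/min of eluent.

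Unlike the altered proteins, this extra form can be useful. If it dominates despite strong drying, select it as the precursor, monitor fragments of the drug's skeleton, and calibrate against a labeled standard's adduct. Keep whichever precursor performs better in plasma.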